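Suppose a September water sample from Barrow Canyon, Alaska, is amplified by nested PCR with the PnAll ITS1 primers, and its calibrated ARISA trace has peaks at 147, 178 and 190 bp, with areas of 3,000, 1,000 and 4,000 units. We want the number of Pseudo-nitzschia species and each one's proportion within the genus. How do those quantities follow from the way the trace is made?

The usual approach counts three species and divides by 8,000, wrongly assuming that everything amplified is Pseudo-nitzschia. A trace records any product the primers make. In Alaskan nested-PCR profiles, that commonly includes Fragilariopsis oceanica at 190 bp.

Write total signal as T = C + F + U, where C comes from confirmed Pseudo-nitzschia, F from F. oceanica and U from unassigned peaks. For a species with area a, the all-peak proportion is a/T = (a/C) × (C/T). Every true species thus shrinks by the same factor, C/T, and their ratios survive.

Finding C requires classifying the peaks. Here 147 bp is P. obtusa and 178 bp is P. arctica, so C = 4,000 and U = 0.

First try a/C, counting confirmed species alone, and check it against the all-peak answer. Richness goes from three to two, and the proportions go from 37.5% and 12.5% to 75% and 25%. The choice clearly matters. Report two confirmed species at 75% and 25%, with F. oceanica at half the total signal and nothing unassigned.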